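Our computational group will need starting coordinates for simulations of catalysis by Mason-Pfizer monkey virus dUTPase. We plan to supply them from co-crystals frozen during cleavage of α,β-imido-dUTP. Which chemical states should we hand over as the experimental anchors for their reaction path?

These partly reacted crystals contain a peak beside the α-phosphorus that dUMP from fully aged co-crystals fills and soaked dUMP does not.

1. Age identically grown crystals beyond 4 days, until omit maps lose the leaving group, to obtain the appropriate product pose.
2. Refine that pose at 1 − q with substrate at q, taking q from the leaving group because it tracks uncleaved analogue.
3. Supply these two states. A pentacovalent anchor matches the peak too, but explains weak leaving-group density less well, so start the simulations from substrate and product.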